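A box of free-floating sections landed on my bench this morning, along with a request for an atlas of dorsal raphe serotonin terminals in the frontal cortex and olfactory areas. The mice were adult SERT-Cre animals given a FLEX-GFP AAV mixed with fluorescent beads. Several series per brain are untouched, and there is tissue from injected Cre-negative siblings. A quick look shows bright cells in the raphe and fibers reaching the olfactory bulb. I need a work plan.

The usual route is to show that most green somata are serotonergic and then draw every green axon, but that assumes the exceptions project nowhere important. FLEX can express without Cre, and other neurons outnumber serotonin neurons here about two to one. Their axons could cluster into a convincing false target. Something like 1–10% of ascending fibers may be strays, though that estimate is mostly for lox-stop-lox vectors and I need my own.

1. I will reserve one series covering the raphe and all targets for fluorescence.
2. I will incubate it for 48 hours at 4°C in PBS with 0.2% gelatin and 0.25% Triton, containing chicken anti-GFP at 1:1,000, goat anti-serotonin transporter (SERT) at 1:5,000 and rabbit anti-serotonin at 1:5,000. Spectrally separate donkey secondaries follow at 1:200 for two hours at room temperature. I will adjust dilutions until thin serotonin fibers stand out.
3. On an adjacent series, I will reveal GFP with nickel-enhanced DAB to catch faint fibers. Meandering, beaded axons mark candidate fields, while straight, smooth ones are passing through.
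4. The deciding step is to image every candidate by confocal, at 63×/1.4 and one Airy unit. SERT or serotonin must trace the same course as the GFP fiber through successive planes, which excludes chance crossings. SERT is usable in these adults, although it would not establish identity before about two weeks of age.
5. Only confirmed fields will enter the atlas. For each area and brain, I will give colabeled GFP length divided by total GFP length.
6. I will log GFP-only fibers as unconfirmed, since weak staining can hide real ones. I will check neighboring GFP-negative serotonin axons at the same depth, and search the same areas in the siblings.
7. I will define the source from GFP cell bodies, because virus travels much farther than beads.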